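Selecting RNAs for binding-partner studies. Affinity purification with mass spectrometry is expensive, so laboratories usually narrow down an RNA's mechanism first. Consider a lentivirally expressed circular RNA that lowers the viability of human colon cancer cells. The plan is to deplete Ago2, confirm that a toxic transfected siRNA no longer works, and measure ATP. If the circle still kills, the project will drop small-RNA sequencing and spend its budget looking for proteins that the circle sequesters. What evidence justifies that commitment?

The commitment depends on evidence against RNA interference (RNAi), which the siRNA cannot supply. In HCT116-derived colon cancer cells, removing Ago2 blocks killing by transfected seed-acting siRNAs, yet lentiviral shRNAs go on killing. A circle that yields small guides could therefore pass the proposed test and send the project after irrelevant proteins.

Because results differ between laboratories, check the project's own cells within the same experiment. Transduce Ago2-depleted and control cultures separately with the circle, its empty vector, a seed-acting shRNA such as shL3, and a scrambled shRNA. Confirm depletion by western blot, select and reseed all cultures alike, and measure ATP 120 hours after reseeding. Normalize each construct to its negative control within each background.

Examine the shRNA first. Its continued toxicity leaves a failed rescue of the circle uninformative in either direction. Its rescue makes that failure count against RNAi, although short of proof, since identically delivered guides can differ in Argonaute dependence.

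Move the budget to protein partners only if depletion rescues the shRNA while the circle still kills. Otherwise, keep the small-RNA sequencing funded.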